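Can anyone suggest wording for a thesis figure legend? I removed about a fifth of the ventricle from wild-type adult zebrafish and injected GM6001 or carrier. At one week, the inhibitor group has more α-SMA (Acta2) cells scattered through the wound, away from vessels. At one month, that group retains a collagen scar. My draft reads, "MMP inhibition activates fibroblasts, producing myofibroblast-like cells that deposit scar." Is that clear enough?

It is clear, but your images cannot support it. In this injury model, fibroblast activation brings up postnb and fn1a/b and leaves acta2 without a detectable rise. The extra stained cells you get with GM6001 also lack a col1a2 reporter. Adding "-like" still suggests fibroblasts, and a scar appearing later does not reveal which cells made it.

Try this: "GM6001-treated hearts contain more interstitial Acta2+ cells of undetermined identity. Such cells have been found to lack a fibroblast reporter in this model, so the increase does not demonstrate fibroblast activation."

To say more, repeat in col1a2 reporter fish, marking endocardium with fli1a. Collect uninjured hearts and both groups at three and seven days. Score some 650 cells per heart, ignoring Acta2+ vessel walls, and work out the proportion of Acta2+ cells that are reporter-positive. It should be tiny, although the evidence is limited and a second marker is worthwhile. Assess activation through fibroblast numbers and their postnb and fn1a/b levels. Those fibroblasts might still contribute to your scar without Acta2.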